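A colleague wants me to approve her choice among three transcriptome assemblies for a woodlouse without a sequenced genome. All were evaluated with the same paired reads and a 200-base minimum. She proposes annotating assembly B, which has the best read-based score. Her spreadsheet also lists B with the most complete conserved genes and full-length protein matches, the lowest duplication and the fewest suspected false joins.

A lone score misleads when candidates trade completeness against redundancy or correctness. RSEM-EVAL can then reward a bloated assembly, and TransRate a fragmented one. How often that happens differs between labs, so it is worth checking the candidates in hand. Her spreadsheet already supplies that check: B recovers the most whole genes and also has the least duplication and the fewest suspect joins. There is no trade-off for a score to tilt. I will approve the top scorer as she proposed, and she can begin annotating.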